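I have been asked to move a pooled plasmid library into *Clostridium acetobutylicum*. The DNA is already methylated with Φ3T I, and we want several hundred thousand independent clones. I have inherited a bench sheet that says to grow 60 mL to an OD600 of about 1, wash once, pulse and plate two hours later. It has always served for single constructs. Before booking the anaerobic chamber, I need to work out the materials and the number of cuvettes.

The detail that matters is that OD600 of 1. Cells collected so late may give only thousands of transformants per microgram, which would commit me to many pulses. I should collect at 0.2–0.25 and grow about five times the volume to compensate. A protocol built around that change can reach millions per microgram, perhaps because young cells admit DNA more easily.

I will set up serial dilutions overnight in 2×YTG, anaerobically at 37°C, and put 10 mL of one that is still growing vigorously into 310 mL. At OD600 0.2–0.25, however thin it looks, I will split it among six tubes and spin at 5,000 × g for 10 minutes at 4°C.

Each pellet gets two washes, 40 mL and then 15 mL, in ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4). I will pool into two tubes before the last spin, resuspend in 1.6 mL altogether and add DMSO to 10%. Spare aliquots can go to −80°C and be thawed on ice for 20 minutes, though I must verify their reported eight-week life.

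For each pulse, I need 590 µL of cells and at least 10 µg of library in a chilled 4 mm cuvette. After two minutes on ice, I will apply 2.0 kV at 25 µF and infinite resistance, add 1 mL of warm 2×YTG and transfer into 9 mL more. Following at least four hours at 37°C, I will pellet at room temperature, resuspend in 0.5 mL and spread tenfold dilutions on selective clostridial growth medium.

Efficiency is colonies ÷ (µg DNA × fraction of the transformation plated), although division during recovery can overstate independent clones. Support comes from one laboratory and results elsewhere are mixed, so I will try a replicating control before spending the library. If it sits near 10³ per microgram, I will check harvest density and methylation first.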